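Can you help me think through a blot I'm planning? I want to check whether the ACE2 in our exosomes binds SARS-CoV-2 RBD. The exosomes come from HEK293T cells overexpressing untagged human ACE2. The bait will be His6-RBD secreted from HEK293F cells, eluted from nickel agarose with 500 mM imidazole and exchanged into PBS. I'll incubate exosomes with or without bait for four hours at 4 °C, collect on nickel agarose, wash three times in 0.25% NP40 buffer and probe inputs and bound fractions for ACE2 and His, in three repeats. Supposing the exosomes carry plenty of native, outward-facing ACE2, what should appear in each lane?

The comparison rests on the two bound fractions differing only in whether RBD is available to capture ACE2. Both receive the same exosomes, resin and washes, so direct sticking of ACE2 or vesicles to nickel agarose should appear in both. That background need not cancel exactly, since bait occupies some nickel sites and could bring residual imidazole. However, exchange into PBS removes most of the imidazole, and both differences would tend to lower background in the bait sample rather than create false enrichment. Untagged ACE2 may bind the resin weakly, but it would have to rival a high-affinity interaction after three detergent washes to obscure the result, which is unlikely.

The bait could also be misfolded. However, RBD is an independently folding domain, and secretion from human cells provides disulfide formation, glycosylation and quality control. Imidazole elution is mild. Nearly all of the bait would have to be inactive to lose the signal, and nothing in this preparation suggests that.

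The NP40 washes will largely dissolve the vesicle membranes, but binding occurs beforehand and involves the ACE2 ectodomain. The nanomolar interaction should survive brief, cold washes in this mild detergent. Other exosome components may wash away while ACE2 stays attached to the bait.

Both input lanes should therefore show similar ACE2 bands at roughly 110 to 130 kDa. Only the input containing bait should show a His band, at roughly 30 to 35 kDa and possibly broadened by glycosylation, assuming inputs are taken after mixing. The bound fraction with bait should show strong His-RBD and a clear ACE2 band. The bound fraction without bait should show no His-RBD and little or no ACE2. That pattern would support the conclusion that ACE2 in the exosome preparation binds RBD.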